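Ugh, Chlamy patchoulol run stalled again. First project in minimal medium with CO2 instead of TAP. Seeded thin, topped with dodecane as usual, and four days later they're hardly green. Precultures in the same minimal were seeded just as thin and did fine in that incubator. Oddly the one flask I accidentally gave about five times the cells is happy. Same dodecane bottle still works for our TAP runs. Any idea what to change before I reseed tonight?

Seed at the density of your happy flask tonight, and leave the dodecane off until the cultures are clearly green and growing, usually two or three days. If you're short of cells, set up fewer flasks, or seed thin and wait longer before overlaying.

The likeliest problem is the combination of thin cells and dodecane without acetate. Your precultures show that the medium and incubator support thin seeding, and the TAP runs argue against a bad bottle. The layer may slow CO2 delivery or cause a mild solvent stress that sparse, fully illuminated cells can't outgrow, but the fix is the same.

Use an actively growing preculture and aim for roughly 1 to 2 million cells/mL at overlay. Add about 5% dodecane by volume, shake gently enough to avoid an emulsion, and keep the light around 50 to 100 µmol photons/m²/s for the first day or two. Match the precultures' closures and fill volume so that gas exchange is comparable.

If you can spare two flasks, seed both thin and overlay only one, which should confirm the cause by day four. Should even dense cultures stall after overlay, check CO2 delivery, then grow to late log phase before adding it. You'll lose little patchoulol from a short delay, since there's so little biomass making it early on.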